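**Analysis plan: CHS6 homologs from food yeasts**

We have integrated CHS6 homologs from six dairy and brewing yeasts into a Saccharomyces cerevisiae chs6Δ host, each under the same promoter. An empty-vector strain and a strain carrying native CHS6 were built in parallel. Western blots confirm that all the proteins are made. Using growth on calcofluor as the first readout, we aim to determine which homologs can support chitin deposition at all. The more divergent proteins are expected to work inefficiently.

An inefficient homolog would raise chitin only slightly above the empty-vector level, and that is the range in which YPD plates can mislead. At 50 µg/mL calcofluor, partial restoration can look like complete resistance. At 100 µg/mL, cells with disturbed trafficking can be inhibited without gaining chitin. We will therefore change the medium to buffered synthetic complete, on which cells reportedly make more chitin, and keep the dose near 50 µg/mL.

1. **Plates.** Each liter will contain 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar, sterilized in 900 mL. After cooling, we will add 100 mL sterile 0.7 M potassium phosphate, pH 7.0, to prevent dye precipitation, followed by Fluorescent Brightener 28. Matching plates will omit dye.
2. **Calibration.** These conditions have slender support, drawn from adaptor mutants in one background. We will pilot them in our host with wild type, chs6Δ, chs6Δ apl2Δ (strong positive), chs6Δ apl6Δ (weak positive) and chs6Δ apl1Δ (nonspecific control). We will adopt the lowest dose that resolves the weak positive from chs6Δ while sparing the nonspecific control.
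3. **Scoring.** Tenfold dilutions will be grown at 30°C and photographed on days two and three. Any homolog causing reproducible, dye-dependent inhibition relative to empty vector will advance, whatever it does on YPD.
4. **Chitin.** For candidates and uncertain negatives, we will extract 35–50 mg of cells in 6% KOH at 95°C for 90 minutes. Washed pellets will be digested with chitinase at pH 6.0 and 37°C for 18 hours. Released N-acetylglucosamine will be read at 570 nm after the borate and dimethylaminobenzaldehyde reaction, against 0–2 mM standards.
5. **Calculation.** Content in nmol/mg equals concentration in mM times digest volume in µL, divided by cell mass in mg. Values will be normalized to wild type.
6. **Decision.** A homolog will count as functional only if its chitin exceeds that of empty vector across independent experiments.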